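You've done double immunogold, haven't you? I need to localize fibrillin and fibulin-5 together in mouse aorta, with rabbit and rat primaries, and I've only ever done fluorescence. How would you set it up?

I haven't done bench work myself, but I'd use on-section labeling with two gold sizes. Fix in 4% formaldehyde with 0.1% glutaraldehyde, skip osmium, embed in LR White and collect sections on nickel grids.

Quench with 50 mM glycine, block with 1% BSA and incubate with both primaries overnight at 4°C, starting at five times your fluorescence concentrations. Wash, then apply cross-adsorbed goat anti-rabbit 12 nm and anti-rat 6 nm gold at 1:30 for an hour. The anti-rat should also be mouse-adsorbed. Wash, postfix in 1% glutaraldehyde, rinse in water and stain lightly with uranyl acetate. Never let grids dry during labeling.

Optimize each antibody alone first, then omit each primary in turn to check cross-reactivity. Look along the elastic lamellae, and switch to Tokuyasu cryosections if labeling is weak.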